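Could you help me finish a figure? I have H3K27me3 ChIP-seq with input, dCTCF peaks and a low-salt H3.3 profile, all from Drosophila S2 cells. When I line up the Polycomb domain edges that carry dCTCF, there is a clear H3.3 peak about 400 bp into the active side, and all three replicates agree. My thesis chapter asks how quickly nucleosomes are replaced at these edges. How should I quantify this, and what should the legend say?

Most people would first divide the H3.3 peak by its flanks and call the ratio increased turnover. Here that probably gets the direction wrong. Although the two agree genome-wide, dCTCF-bound H3K27me3 boundaries show an H3.3 peak where metabolic labeling indicates slower replacement than in neighboring chromatin. Your replicates establish only that the enrichment is reproducible.

Obtain S2 data from CATCH-IT, which labels newly made histones, along with nucleosome density. Plot both on your aligned edges, and compare the position of the H3.3 peak with its flanks. Let the labeling decide the direction. Run GAGA factor sites as a positive control, since H3.3 and labeling should both rise there. If your edges show a dip, check that it survives accounting for occupancy, because these positions hold fewer nucleosomes.

Until then, use this legend: "Low-salt H3.3 is enriched beside dCTCF-bound boundaries. Turnover was not measured here, but existing labeling data point to locally lower turnover." That expectation rests on averages from one fly cell line, so avoid applying it to individual edges.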